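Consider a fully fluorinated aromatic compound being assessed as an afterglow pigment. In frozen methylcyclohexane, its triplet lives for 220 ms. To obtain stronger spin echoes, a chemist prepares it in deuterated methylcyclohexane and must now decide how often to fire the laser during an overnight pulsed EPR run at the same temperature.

Reusing 220 ms could leave too many triplets alive at each flash. Decay rates add, and this one totals only 4.5 s⁻¹. Deuterating the solvent can remove roughly 1 s⁻¹ even when the solute has no hydrogen, so allow for a lifetime about a third longer, near 300 ms. For under 1% survival, use f ≤ 1/(4.6τ), here 0.7 Hz. Because that allowance rests on little evidence, remeasure in the new glass: follow the echo for at least 1.5 s after the flash, fit the slow decay, and reset f.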